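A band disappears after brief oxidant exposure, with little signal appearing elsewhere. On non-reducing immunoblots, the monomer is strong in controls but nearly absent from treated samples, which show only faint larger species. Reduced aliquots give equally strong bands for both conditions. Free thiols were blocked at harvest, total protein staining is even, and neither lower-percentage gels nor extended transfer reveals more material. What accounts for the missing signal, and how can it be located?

The protein is most likely still at or near the monomer position, but oxidation has hidden its epitope. An intramolecular disulfide or glutathionylation could do this. Full recovery on reduction argues against degradation, but cannot distinguish unmasked monomer from released complexes.

Separate first and reduce afterwards, on a diagonal gel. Run duplicate non-reducing lanes of both samples and blot one set directly. Soak the others in 500 mM DTT at 65°C for 15 minutes, as milder reduction may leave the epitope hidden. Lay each across a second gel, overlay reducing buffer, run and blot. Monomer stays on the diagonal (D), while protein released from complexes (C) falls below it. With unsaturated signals, C/(C + D) roughly estimates the complexed fraction.

Reducing the gel before transfer, or reducing the existing membrane and reprobing, is quicker, though less dependable. Confirm with an antibody against another region or a tag.

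If the larger species strengthen instead, they are poorly detected disulfide-linked complexes. If nothing returns, slice an unblotted lane, including the well and stack, and rerun the pieces reduced. Until then, avoid treating monomer loss as a measure of crosslinking.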